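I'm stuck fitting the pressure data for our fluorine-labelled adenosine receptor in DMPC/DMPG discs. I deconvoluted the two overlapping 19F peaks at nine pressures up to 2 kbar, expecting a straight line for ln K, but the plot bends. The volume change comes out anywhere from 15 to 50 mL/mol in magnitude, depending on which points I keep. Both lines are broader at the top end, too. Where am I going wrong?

Most likely you are fitting one volume change across a lipid phase transition. DMPC/DMPG melts near 24 °C, rising roughly 20 °C per kbar, so at 30 to 40 °C the lipid alone gels at around 300 to 800 bar. Gelation would both bend the plot and broaden the lines. An embedded protein can delay it by several hundred bar by disordering nearby lipids, so a bend at higher pressure could still be the transition. I'd check the following, in order.

1. Locate the transition in the loaded discs, since the size and even direction of your receptor's effect are uncertain. Plot the lipid acyl-chain proton intensity against pressure, using short 1D spectra if you have none. If it drops sigmoidally where ln K bends, fit only the points below that region, adding more at 100 bar intervals. Repeating 5 °C warmer should move the bend up by about 250 bar.

2. Test the deconvolution. Broad, overlapping peaks readily trade area, and faster or slower exchange can distort them. Fit all nine spectra together, with smoothly varying shifts and separate widths, then see how far you can force the populations before the residuals worsen. Weight ln K accordingly. Total area should stay nearly constant after allowing for solvent compression, so if it falls, check tuning and saturation, then suspect a broad component you are missing.

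3. Check reversibility. If the 1 bar spectrum afterwards differs from the first, the receptor or discs deteriorated, and the affected points should go. Next time, return to 1 bar after every few steps.

4. Only then allow a compressibility difference between the states by adding a quadratic pressure term. Such curvature can be real, but a quadratic will also fit a lipid transition and give meaningless parameters.

If too few fluid points remain, remake the discs in POPC/POPG, which should stay fluid to roughly 1.3 kbar at 30 °C and spares the receptor further heating. For now, report an apparent volume change from the fluid region, calculated as minus RT times the slope, with its pressure range stated, since it includes the lipids' response too.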